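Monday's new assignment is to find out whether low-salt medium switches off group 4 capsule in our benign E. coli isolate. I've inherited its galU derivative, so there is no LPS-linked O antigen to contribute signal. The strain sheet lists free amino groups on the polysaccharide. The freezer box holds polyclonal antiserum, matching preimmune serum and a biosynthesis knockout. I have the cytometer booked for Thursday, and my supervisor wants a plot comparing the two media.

A quick live stain could have me announcing that capsule is off when I had simply rinsed it away. Some would remain, but the readings could be too low and scattered to interpret. My instinct is to keep aldehyde away from an antigen with amines. Yet polyclonal binding can outlast the treatment, and those amines probably let formaldehyde tie the loose chains to each other and to surface proteins. So formalin goes in first. Saving it for the end would rescue nothing.

On Wednesday I'll dilute overnights to OD600 0.05 in each medium and grow to 0.5, around 2.5 × 10^8 cells/mL. They get one gentle spin and no rinse. I'll resuspend to 2 × 10^7 cells/mL in PBS with 0.5% formalin, about 0.2% formaldehyde from our 37% bottle, and leave them rocking at room temperature overnight. Tris, glycine and BSA would soak up fixative, so they stay out.

On Thursday I'll wash and add antiserum for an hour at 4°C, using whichever dilution between 1:500 and 1:10,000 best separates my strain from the knockout. Next come a wash in PBS with 1% BSA, an hour on ice with fluorescent secondary, another wash, and 20 minutes on ice in 4% formalin in PBS. After acquisition, I'll plot each mean with its secondary-only mean subtracted.

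I can't assume this transfers, since the support is one polymer with polyclonal serum, the mechanism is unproven, and the timing isn't optimized. I'll therefore also stain live portions of several independent cultures on Wednesday, with knockout and preimmune controls under both treatments. Fixation stays if it gives higher, tighter specific signals and negative controls. If it costs signal, I'll shorten it.

I'll save washes for a dot blot to look for shed polymer. Finally, because polymer also sits in the periplasm, I'll check that an antibody to a periplasmic protein cannot enter my fixed cells before labeling the axis "surface capsule."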